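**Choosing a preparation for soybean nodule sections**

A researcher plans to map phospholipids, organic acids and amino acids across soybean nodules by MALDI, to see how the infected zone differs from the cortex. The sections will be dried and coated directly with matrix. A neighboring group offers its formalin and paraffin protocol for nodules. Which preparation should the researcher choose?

Most people would reach for fresh-frozen sections, and here they would be right. The trouble with frozen soybean nodules concerns enzyme-released N-glycans, where they give nothing identifiable and fixed, embedded nodules give dozens. Even that varies by lab, so glycan work calls for checking both preparations. This experiment releases no glycans, and paraffin processing would extract the very lipids and small metabolites being sought. Decline the embedding protocol, snap-freeze the nodules, cryosection them, and dry and coat the sections as planned.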